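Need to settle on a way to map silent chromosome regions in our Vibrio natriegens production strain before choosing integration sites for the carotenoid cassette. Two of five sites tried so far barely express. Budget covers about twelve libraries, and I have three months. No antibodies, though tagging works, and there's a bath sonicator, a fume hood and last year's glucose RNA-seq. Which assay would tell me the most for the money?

I'd use IPOD-HR, which maps the long protein-covered domains associated with silencing without your having to guess the protein. It needs a matching RNA polymerase ChIP, so put a C-terminal 3xFLAG tag on RpoC, check that growth is normal and buy anti-FLAG beads. Three cultures in production conditions, each giving input, interphase and ChIP libraries, leave three libraries for repeats.

Treat about 30 mL of culture with 150 µg/mL rifampicin for 10 minutes to let elongating polymerase run off. Crosslink with 1% formaldehyde for 5 minutes, quench with glycine, wash and lyse. Digest with RNase A and DNase I to around 100 to 200 bp, titrating on spare pellets first. Split the lysate three ways, and collect the phenol-chloroform interphase in the hood. Reverse the crosslinks overnight at 65 °C and aim for 10 to 20 million read pairs per library. Allow a month for tagging and preparation, a month for sequencing and a month for testing sites.

Call domains of both signs, rerunning the caller on scores multiplied by −1. In V. cholerae, silent AT-rich islands, probably bound by H-NS, are often depleted from the interphase, so a trough could be a bad integration site. Your species may differ, so check the sign at its prophages. Keep negative domains that are present before polymerase subtraction, with good input coverage and little transcription.

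Meanwhile, plot your five sites against the glucose RNA-seq, GC content and distance from the origin, and sequence the two weak cassettes. AT-rich, untranscribed surroundings suggest silencing, while a position near a terminus or on chromosome 2 can mean lower gene dosage during fast growth. RNA-seq alone cannot distinguish silenced genes from uninduced ones.

Choose new sites between convergent, expressed genes, several kilobases clear of domains of either sign and preferably near the chromosome 1 origin. Flank the cassette with terminators and test four to six, including your best current site as a benchmark.

If the interphase preparation isn't reproducible by week four, switch to ChIP-seq of FLAG-tagged H-NS, using your bath sonicator and three ChIP and input pairs. That is also the cheaper first choice if both weak sites sit in obvious AT-rich islands, although it misses other silencers. Build both tagged strains now so that switching costs little time.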